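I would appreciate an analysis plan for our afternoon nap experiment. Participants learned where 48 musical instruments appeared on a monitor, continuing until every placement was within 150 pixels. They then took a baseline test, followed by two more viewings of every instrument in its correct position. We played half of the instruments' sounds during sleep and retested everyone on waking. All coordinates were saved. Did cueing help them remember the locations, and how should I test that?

Use distance from the studied position as your outcome. That score can conceal stabilization when lenient practice leaves people with slightly wrong locations that go uncorrected into the cueing period. In such designs, the distance between baseline and delayed placements shows how well their own version survived. Your participants, though, saw the correct positions twice after baseline. Their baseline responses no longer tell you what they remembered at sleep onset, and movement away from those responses could simply be learning.

For each instrument, calculate error = sqrt((x2 − xs)² + (y2 − ys)²), where (x2, y2) is the placement after waking and (xs, ys) is the studied position. Check that the cued and uncued sets had similar baseline errors, and include baseline error as a covariate if that was your plan.

For the simple comparison, subtract each participant's mean cued error from their mean uncued error and run a one-sample t test on the differences. Give the mean difference in pixels with its confidence interval. A reliably positive value means that cued locations were recalled more accurately.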